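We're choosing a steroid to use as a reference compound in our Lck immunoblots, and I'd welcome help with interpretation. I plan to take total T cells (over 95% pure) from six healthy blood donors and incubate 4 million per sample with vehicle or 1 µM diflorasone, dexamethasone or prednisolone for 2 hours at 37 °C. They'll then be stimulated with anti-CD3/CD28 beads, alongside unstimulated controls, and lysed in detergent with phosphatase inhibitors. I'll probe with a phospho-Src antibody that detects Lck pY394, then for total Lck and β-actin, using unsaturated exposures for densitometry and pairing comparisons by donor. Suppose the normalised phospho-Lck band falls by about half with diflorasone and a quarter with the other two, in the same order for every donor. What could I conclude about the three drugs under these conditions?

The obvious reading is that all three steroids lower activating Lck phosphorylation in stimulated T cells, and that diflorasone does so most. Normalising to total Lck separates this from loss of the protein, and the same order in six paired donors is hard to put down to blotting noise.

A lysate does average over CD4, CD8, naïve and memory cells, so might that mislead you? It would matter if you had seen no change, since a response in a small subset could be diluted away, or if the samples contained different mixtures of cells. Here you have a clear decrease, each donor's treatments start from the same mixture, and two hours is too short to shift it appreciably. Subsets may respond unequally, but your reference compound will be used on total T cells, so the average is the quantity you need.

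The straightforward conclusion therefore holds. At 1 µM for two hours, diflorasone reduces the pY394 signal about twice as much as dexamethasone or prednisolone, making it the best reference of the three for this assay.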